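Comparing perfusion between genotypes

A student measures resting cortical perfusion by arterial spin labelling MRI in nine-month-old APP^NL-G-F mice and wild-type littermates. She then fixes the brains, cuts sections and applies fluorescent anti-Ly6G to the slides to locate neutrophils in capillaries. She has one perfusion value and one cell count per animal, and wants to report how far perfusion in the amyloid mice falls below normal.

In living amyloid mice, even a labelling dose of anti-Ly6G can raise flow, probably by weakening neutrophil adhesion, while leaving wild-types unchanged. The evidence is thin and laboratories disagree, so anyone injecting it should check flow before and after dosing in both genotypes.

Here the antibody touched only fixed sections, so it cannot have influenced the scans. The ordinary comparison is correct. Calculate the fractional deficit as 1 − (mean model perfusion / mean wild-type perfusion), treat each mouse as one observation, and report the result with its confidence interval. No correction is needed.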